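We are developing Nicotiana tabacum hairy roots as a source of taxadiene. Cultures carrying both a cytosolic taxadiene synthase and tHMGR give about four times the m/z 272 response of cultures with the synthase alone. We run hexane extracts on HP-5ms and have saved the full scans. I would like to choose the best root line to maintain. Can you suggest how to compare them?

Confirm what is in that peak before choosing. In the related Nicotiana benthamiana, HMGR and above all tHMGR increase a native substance that nearly coelutes with taxadiene on your type of column. It has m/z 272, 257, 122 and 107 too, so it can pass for extra product. I do not know whether tobacco roots make it, and tHMGR could truly help a cytosolic synthase, so test both possibilities.

Begin with your saved files. Extract m/z 218, 203, 175 and 147, the ions that mark this substance, and compare the front and back of the peak with reference taxadiene. Most importantly, grow roots carrying tHMGR but no synthase, along with empty-vector roots. A peak in the tHMGR-only roots could also be a different host product, so read its whole spectrum.

If you find an overlap, modify the chromatography until blended tHMGR-only and synthase-only extracts show two peaks, then compare lines on taxadiene alone. Keep all the lines until that works. If the control is blank there and the spectra match taxadiene throughout, your normalized areas can guide the choice.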